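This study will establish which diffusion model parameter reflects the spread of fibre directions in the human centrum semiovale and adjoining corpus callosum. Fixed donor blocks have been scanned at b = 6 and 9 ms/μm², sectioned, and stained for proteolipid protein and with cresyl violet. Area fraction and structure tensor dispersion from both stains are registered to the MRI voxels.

The primary analysis will regress each shell's l=0 and l=2 invariants on all four centred stain metrics simultaneously, with an intercept as baseline. This matters most, because myelin density tends to fall where fibres spread. An unadjusted slope would acquire a slight fall in spherical mean, the main feature distinguishing axon loss from dispersion, and is expected to favour extra-axonal replacement strongly.

The change Δy will be the adjusted slope times the metric's 0.1th to 99.9th percentile range. A voxel bootstrap will supply its covariance C. From 20,000 prior draws, we will learn the baseline-dependent mean μ and covariance Σ of the signal derivative for each parameter or paired fraction exchange. Candidates will be scored under Δy ~ N(aμ, a²Σ + C), integrated over signed size a, and normalised.

Because validation of this approach is limited, we will also report stain correlations and single-metric rankings, treating a changed winner as evidence of shared variance. Winners that fit poorly on plots and by chi-squared distance will be recorded as unexplained.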